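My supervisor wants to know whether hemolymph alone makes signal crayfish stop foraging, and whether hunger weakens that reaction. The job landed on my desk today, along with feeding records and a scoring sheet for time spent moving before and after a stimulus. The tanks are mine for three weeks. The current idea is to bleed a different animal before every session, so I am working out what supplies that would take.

What I really need is the same stimulus for three weeks, and changing donors would tangle their differences with session effects. For northern crayfish wound rinse, the answer is to pool about three donors once, freeze daily aliquots and dilute after thawing. That material remains effective for around a month, even with one donor spread through 10 L of solution, and cuts donor use by three quarters over twelve sessions.

I cannot assume this carries over. Both my species and my material differ, and reports on frozen cue conflict. My first task is therefore to pool hemolymph from three animals of both sexes, test some fresh, and put the rest immediately at −20°C in single-use vials. I will test thawed material at the same dilution, with water controls on both occasions, scoring movement as (after − before)/before.

A strong dose could conceal partial decay, so I will include a weaker one. Only if frozen matches fresh and scores below water will I adopt it, keeping water controls until the end.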